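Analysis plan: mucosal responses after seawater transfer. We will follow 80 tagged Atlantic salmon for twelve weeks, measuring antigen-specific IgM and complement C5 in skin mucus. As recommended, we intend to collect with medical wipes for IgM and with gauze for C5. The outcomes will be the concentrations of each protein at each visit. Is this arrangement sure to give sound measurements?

Each reading arises from mucus that has been taken off the skin, passed through an absorbent and assayed. Wipes lower the C5 signal with no detectable IgM loss, whereas gauze lowers IgM with no clear C5 loss. Our pairing is therefore the right starting point, but it does not guarantee full recovery.

We will first divide several weak and strong scraped samples among wipes, gauze and an absorbent-free control. After identical centrifugation, matched portions will share a plate with a reference curve. Recovery for each protein will be its concentration with the material as a percentage of its control concentration.

We will then compare C5 from gauze and wipes at matching sites on opposite flanks of the same fish. Mucus absorbed onto wipes from live salmon reads lower for C5 than scraped or wiped-off mucus. That gap belongs to the collection method as a whole, and gauze may not close it.

Filtrates will stay separate and sites fixed, because specific IgM reads higher at the tail than the trunk. We will accept each material on high, consistent recovery of its target, adopting gauze only if the flank comparison also supports it.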